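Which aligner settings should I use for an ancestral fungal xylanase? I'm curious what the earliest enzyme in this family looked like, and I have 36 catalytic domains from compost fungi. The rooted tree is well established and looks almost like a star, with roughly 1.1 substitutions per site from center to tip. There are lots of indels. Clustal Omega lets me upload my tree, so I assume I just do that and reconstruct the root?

Uploading the tree is the natural choice, but on deep, gappy, star-shaped families it can backfire at the root, even while helping other nodes. That applies to Clustal Omega and PAGAN, whereas PRANK improves throughout.

Your strongest starting point is MAFFT with `--localpair --maxiterate 1000`. Run PRANK with your tree as a second opinion, then reconstruct both untrimmed alignments on that tree. Distrust a bloated ancestor, since reconstruction forgives overmerged columns more readily than split ones. Support comes from simulated proteins, so test root recovery on sequences simulated along your own tree.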